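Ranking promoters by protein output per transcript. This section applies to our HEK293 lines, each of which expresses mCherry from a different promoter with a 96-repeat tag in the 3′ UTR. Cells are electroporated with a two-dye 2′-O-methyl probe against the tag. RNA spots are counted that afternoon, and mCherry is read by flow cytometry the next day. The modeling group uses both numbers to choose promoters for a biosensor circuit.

Qualify the probe dose in each line before releasing any ranking. At roughly 1.6 µM and above, these probes can increase their target's mRNA and protein. Taking a ratio does not reliably cancel this, because the two may rise unequally and are measured at different times.

1. Load a series spanning 0.05-5 µM in the electroporation mixture. Fix after 5 hours and stain the coding region by single-molecule FISH, which supplies an independent count.

2. Locate spots in three dimensions in each channel separately, then match them. Report matches divided by FISH spots and matches divided by probe spots. The second figure alone can look good while most transcripts go undetected.

3. Run two-color FISH on the same message to set a realistic ceiling. Expect roughly a quarter of spots to remain unpaired even then.

4. Measure mRNA by quantitative RT-PCR and mCherry by flow, both at the afternoon readout and at 24 hours. Compare each dose with a probe-free electroporation. This step matters most, because FISH and the probe share one RNA pool and will agree even if it has grown.

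5. Select the smallest dose that reaches the detection plateau and passes step 4, trying 0.4-0.8 µM first. Extra probe finds no more transcripts. Repeat any earlier runs made at higher, unchecked doses.

6. Collect counts 30 minutes to 5 hours after loading, because only about half the transcripts or fewer may be visible a day later.

7. For whole-cell readings, remove autofluorescence and calculate reporter − (reference × R). R is the unbound probe's reporter-to-reference ratio under the same imaging conditions. Verify this semiquantitative value against spot counts.

8. Divide background-corrected protein signal by mean transcript count, and rank the lines. Attach the step 4 results, since the dose guidance has a narrow basis and may change with array length, chemistry or delivery.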